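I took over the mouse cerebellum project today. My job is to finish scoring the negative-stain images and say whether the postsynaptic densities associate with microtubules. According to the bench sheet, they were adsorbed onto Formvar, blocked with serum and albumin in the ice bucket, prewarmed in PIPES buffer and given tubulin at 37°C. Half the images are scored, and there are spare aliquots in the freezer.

I notice that no blocker was ever applied warm. Cold-blocked Formvar can catch microtubules at 37°C, and the PIPES prewarm covered nothing, so these contacts might just reflect sticky film. I will make new grids, replacing that prewarm with 15 minutes at 37°C in 10% goat serum plus 1:100 protease inhibitors, and rinse before tubulin. Since support for this is mainly qualitative, I will also run both versions without densities. Scoring can resume once my reblocked blanks are nearly clear. Meanwhile, I am marking the existing percentages as possibly inflated.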